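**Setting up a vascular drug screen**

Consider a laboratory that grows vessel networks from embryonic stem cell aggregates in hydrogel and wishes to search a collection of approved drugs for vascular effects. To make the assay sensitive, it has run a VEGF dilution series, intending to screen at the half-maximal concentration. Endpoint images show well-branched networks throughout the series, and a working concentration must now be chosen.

A half-maximal concentration may not exist, because these cultures probably supply their own growth factors. Supplements mainly alter the route to a network, shifting it from assembly within aggregates toward outward sprouting. A drug can eliminate vessels under one condition and spare them under the other, so any single medium risks missing hits.

Screen the whole collection in two media, one basal and one containing 50 ng/mL VEGF and 20 ng/mL FGF2. Give each its own vehicle wells on the same plate, calculate effects within each medium, and pursue drugs active in either.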